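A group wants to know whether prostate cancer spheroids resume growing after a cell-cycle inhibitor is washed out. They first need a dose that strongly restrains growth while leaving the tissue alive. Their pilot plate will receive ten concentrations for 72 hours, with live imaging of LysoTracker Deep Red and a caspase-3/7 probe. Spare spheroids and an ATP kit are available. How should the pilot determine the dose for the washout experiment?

Start with where the light comes from. Deep Red accumulates in a spheroid's living outer layers, so total fluorescence is roughly the amount of stained viable tissue multiplied by its brightness. Relative to vehicle,

F ≈ G × S × B,

where G is the relative amount of tissue grown, S is the fraction surviving, and B is its relative brightness.

Arrest lowers G, and killing lowers S. The dye's reputation as a senescence marker concerns B, which rises only slightly over a few days. If tissue halves while brightness gains a tenth, F is still only 0.55. **The total therefore falls with dose, alongside ATP.** Because G can fall while S remains near one, the decline can begin severalfold below overtly lethal doses. Choosing the brightest well as the most arrested would select a nearly inactive dose.

The procedure follows from this.

1. Keep spheroids below about 450 µm to avoid spontaneous core death. Measure pretreatment ATP in spare wells.
2. Add the caspase probe with the drug. After treatment, add 20 nM Deep Red and image at a fixed time near the uptake plateau, around eight hours.
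3. Record total fluorescence, mean fluorescence, area and shape, then measure ATP in the same wells.
4. Normalize to vehicle and fit a descending sigmoid, or two downward steps if arrest and killing separate. Each EC50 is the dose halfway down its step.
5. Compare the dye and ATP EC50 values, expecting agreement within about twofold.
6. Find where final ATP equals pretreatment ATP. This is the tentative boundary between arrest and killing.
7. Choose a washout dose just below it, where spheroids are small and intact, with preserved mean fluorescence and little caspase signal.

Support for this relationship covers few models and exposures of two to four days. Longer treatment or lysosome-active drugs could change B substantially, so keep the ATP check.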